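It is easy to misread subtractive hybridization as rewarding unlimited patience. The method enriches sequences that distinguish two samples, and a longer first annealing improves enrichment. However, it also consumes the single strands needed for the second annealing, so in unchanged buffer there may be no library at all.

Similarly, nicking DNA on both sides of a yeast gene array adds repeats, yet two strong nicks can add fewer than a strong and a moderate one, possibly because simultaneous breaks obstruct repair. In both methods, strengthening one step can undermine the whole.

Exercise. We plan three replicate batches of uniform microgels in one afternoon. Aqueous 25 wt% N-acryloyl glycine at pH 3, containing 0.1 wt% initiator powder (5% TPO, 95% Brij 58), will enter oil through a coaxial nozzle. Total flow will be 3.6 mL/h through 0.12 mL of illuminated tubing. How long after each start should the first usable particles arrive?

Solution. The timetable relies on driving one step, curing, hard. A setting that speeds one step can spoil another, although the mechanisms differ between fields. Here the powder corresponds to the long annealing or second strong nick, and droplet formation is what suffers. At 0.1 wt%, expect small, uneven particles, probably because the Brij surfactant lowers interfacial tension and turns dripping into jetting. The calculated two-minute transit could therefore deliver three useless batches.

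Schedule around the lowest loading that gels, letting concentrated monomer and time complete the cure. Start at 0.001 wt% powder, keep 25 wt% monomer, and extend the illuminated tubing to 1.2 mL. Confirm a diameter coefficient of variation below 10% and check conversion by FTIR on a pilot batch. Then allow each replicate at least 20 minutes from steady dripping to first collection.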